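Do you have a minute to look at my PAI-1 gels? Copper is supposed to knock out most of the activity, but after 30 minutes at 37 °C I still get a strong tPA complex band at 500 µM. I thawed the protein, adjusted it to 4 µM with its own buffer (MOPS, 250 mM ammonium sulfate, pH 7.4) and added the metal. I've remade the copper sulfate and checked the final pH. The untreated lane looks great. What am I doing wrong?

I'd suspect the ammonium sulfate first. At 250 mM it keeps PAI-1 active but also suppresses inactivation by copper, so a strong band at 500 µM is expected. The salt may stabilize the protein generally or weaken copper binding, and its free ammonia also ties up some metal.

Keep the stock cold in that buffer, but spin-desalt an aliquot into 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, just before use, and readjust to 4 µM. This also removes any EDTA or reductant left from purification. Diluting a concentrated stock to the same final salt is an alternative.

Check that sensitivity returns by comparing both buffers at 0, 10, 50, 150, 500 and 1000 µM copper for 30 minutes at 37 °C. As a starting estimate, expect around 150 µM to halve activity in the lower salt, so knocking out most of it will take more. Copper is poorly soluble at this pH, so add it last, watch for haze at the higher doses and keep checking the pH. Each buffer needs its own metal-free controls at zero and 30 minutes, since wild-type PAI-1 decays by itself with a half-life of roughly one to two hours. Normalize to the 30-minute control.

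The next possibility is that the gel is hiding the loss. If PAI-1 is in excess over tPA, a small surviving fraction can still give a full complex band. Titrate tPA against untreated PAI-1, then use a slight excess so that free tPA remains visible in every lane. Add 2 mM EDTA to all samples just before the tPA to stop the treatment and keep copper from affecting the protease.

Also check which construct you have. Stabilized PAI-1, such as the commonly sold 14-1B variant, stays active for days and may respond very differently, as may protein supplied with vitronectin.

If copper works only after desalting, it was the buffer, and if extra tPA alone reveals the loss, it was the readout. If neither helps, sample at 0, 15, 30, 60 and 120 minutes and measure residual inhibition with a chromogenic tPA substrate. Copper speeds up inactivation, so comparing half-lives is more sensitive than a single endpoint.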